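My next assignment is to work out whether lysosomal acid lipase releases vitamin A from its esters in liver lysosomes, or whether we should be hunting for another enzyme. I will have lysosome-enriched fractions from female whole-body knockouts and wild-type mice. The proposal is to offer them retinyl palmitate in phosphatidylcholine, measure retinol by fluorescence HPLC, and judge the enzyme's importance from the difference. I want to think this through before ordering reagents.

That proposal could make me dismiss lysosomal acid lipase (LAL) wrongly. When phosphatidylcholine (PC) is the only emulsifier, knockout fractions release retinol almost as fast as wild type. I need phosphatidylinositol (PI), a negatively charged lipid that tilts the assay towards LAL.

My substrate will contain 300 µM retinyl palmitate, 300 µM PC and 100 µM PI. I'll dry these, sonicate them in 100 mM sodium acetate at pH 4.5, and add 4% fatty-acid-free albumin. Then 100 µl goes onto 50 µg of protein in 100 µl for an hour at 37 °C, followed by retinol extraction and HPLC. Knockout fractions are poorer in lysosomal enrichment, so both genotypes need marker blots.

To look for a second enzyme, I can omit PI, but I can't assume that this silences LAL in normal liver. Those reactions need vehicle, Lalistat 2 and orlistat side by side, with each inhibitor at 20 µM.

I'll judge LAL from the genotype gap with PI present, and pursue any Lalistat-resistant, orlistat-sensitive retinol release as my lead on another enzyme.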